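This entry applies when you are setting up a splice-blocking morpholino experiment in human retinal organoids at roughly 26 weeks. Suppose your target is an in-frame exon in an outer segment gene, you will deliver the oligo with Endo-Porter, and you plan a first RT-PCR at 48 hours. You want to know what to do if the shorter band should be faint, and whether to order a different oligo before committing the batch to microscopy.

A faint band at 48 hours is not enough reason to replace the oligo or increase its concentration. Skipping in organoids of this age builds over four weeks, while toxicity rises from 25 µM upward. The slow course is known for one prescreened PROM1 exon 4 oligo in one line, so confirm it for your target.

1. Establish activity. Briefly screen acceptor-site and donor-site candidates against control morpholino at 25 to 250 µM. This is workable, though not proven to rank them best. If one remains at control level while another works, take the working one now.

2. Check whether you need to wait. Stop if you want only a splicing result and already have enough skipping. Exclude any clearly toxic concentration from phenotype work at once.

3. Otherwise, give 10 µM morpholino with 6 µM Endo-Porter weekly for four weeks. This is the main remedy. Treat age-matched organoids with control morpholino in parallel.

4. Follow lactate dehydrogenase release relative to untreated organoids, since the toxicity of repeated treatment at this age remains uncertain.

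5. Perform RT-PCR and microscopy at week 4. For PROM1 exon 4, expect about half of transcripts to be skipped, with outer segment shortening evident only then.

Do not assume that one dose and a full medium change will do the same. The rise after a single dose could come from slow action inside cells or from ongoing uptake.

To test a lighter schedule, compare weekly dosing with one dose thoroughly washed out at 48 hours. Match controls and feeding, and measure replicates at weeks 1 and 4. If week 1 skipping suffices, harvest when the phenotype allows. A rise despite washout shows that oligo in the medium isn't required, so wait and redose as needed. Success with weekly dosing alone leaves the cause open, but you should continue it. If neither beats control, revisit design or delivery.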